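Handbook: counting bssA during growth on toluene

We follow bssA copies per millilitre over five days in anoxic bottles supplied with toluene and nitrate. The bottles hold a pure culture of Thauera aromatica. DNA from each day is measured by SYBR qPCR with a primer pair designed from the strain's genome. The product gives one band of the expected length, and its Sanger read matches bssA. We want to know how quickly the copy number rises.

SYBR counts can be inflated when broad primers meet environmental DNA, where many unrelated genes may yield products that escape notice on a gel or Sanger trace. Such work needs deep sequencing of the products and uncontaminated comparison samples. These bottles contain one known genome, and the primers were designed for it, so the band and read are adequate evidence of identity. Use the ordinary procedure.

1. Run a tenfold standard series alongside triplicate samples, because the curve supplies both copy numbers and amplification efficiency.
2. Include no-template controls and extraction blanks to reveal contamination.
3. Inspect the melt curves, because primer dimers can contribute signal in dilute early samples.
4. Test a tenfold dilution of an extract. It should cross the threshold about 3.3 cycles later, and a much smaller shift suggests inhibition.
5. Multiply copies per reaction by any dilution factor and by elution volume divided by template volume, then divide by the millilitres harvested. This makes the days comparable.
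6. Plot the natural logarithm of copies against time. The slope during exponential growth gives the rate of increase.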